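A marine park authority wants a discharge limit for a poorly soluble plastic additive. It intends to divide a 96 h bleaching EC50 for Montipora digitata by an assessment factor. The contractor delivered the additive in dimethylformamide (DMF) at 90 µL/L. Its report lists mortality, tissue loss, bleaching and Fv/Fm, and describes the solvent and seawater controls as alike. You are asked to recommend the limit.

**1. Do matching controls establish that the EC50 reflects the additive alone?**

No. DMF can trigger ejection of digestive filaments below 100 µL/L, while the listed endpoints can miss doses about fifteen times higher.

**2. What should you request before setting the limit?**

Request a test using measured dilutions of seawater saturated with the additive. If DMF is essential, require about 6 µL/L or less, with filament ejection scored in both controls.

**3. Could you adjust the existing EC50 instead?**

No. The evidence covers one clone, and DMF's influence on other chemicals' toxicity is untested. Any limit remains provisional.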